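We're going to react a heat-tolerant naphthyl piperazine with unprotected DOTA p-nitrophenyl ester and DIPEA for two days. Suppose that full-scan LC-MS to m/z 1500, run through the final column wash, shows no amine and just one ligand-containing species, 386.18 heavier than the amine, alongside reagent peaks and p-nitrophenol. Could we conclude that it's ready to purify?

An exhausted starting material can be a premature signal, because some product may be present in modified forms that purification would discard. In this chemistry, those can be conjugates with one to three additional p-nitrophenyl groups, of uncertain origin. When they occur, stirring at 70 °C for 3 hours before HPLC recovers them as product.

For that to matter, though, the mixture must contain them. They would elute after the product, at 121.02, 242.04 or 363.06 higher in mass. Your run would cover those positions, and would show only the plain conjugate. Free p-nitrophenol doesn't suggest otherwise, since the reagent releases it anyway.

So yes, it would be ready. Skip heating, remove the solvent and purify on C18 in water/acetonitrile with 0.1% TFA.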